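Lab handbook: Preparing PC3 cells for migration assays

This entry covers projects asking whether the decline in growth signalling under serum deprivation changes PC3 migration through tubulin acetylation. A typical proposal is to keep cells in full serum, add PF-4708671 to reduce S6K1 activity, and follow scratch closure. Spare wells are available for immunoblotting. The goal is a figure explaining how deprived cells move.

1. **Try serum deprivation itself first.** The figure concerns that stress, and the drug may set up a different tubulin state. In unstressed PC3 cells, PF-4708671 decreases acetylation and increases S6K1 Thr389 phosphorylation. In mouse embryonic fibroblasts, sulforaphane stress does the opposite to both, and serum deprivation also increases acetylation.

2. **Compare deprivation and drug in parallel before any substitution.** Pair deprived wells with serum-fed wells, and drug wells with vehicle wells, so that each change has its proper baseline. Start from 10 µM drug for 3 hours and adjust, since its effect on acetylation depends on dose and time.

3. **Confirm inhibition with phospho-S6.** Do not discard a drug sample because phospho-Thr389 has risen, as this happens while the kinase is inhibited.

4. **Blot the same lysates for acetylated and total tubulin.** Compare their ratio with that of the matched control. This is the deciding measurement, because low phospho-S6 can accompany either a gain or a loss of acetylation.

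5. **Choose the treatment before making scratches.** If both suppress phospho-S6 but acetylation diverges, the drug does not mimic deprivation, and migration under the drug cannot be presented as the behaviour of deprived cells.

6. **Describe drug results as drug results.** The compound changes both the activity and the phosphorylation of S6K1, so do not assume that the protein's non-catalytic functions remain intact.

Is this procedure certain to deliver the intended condition? You can count on the drug to suppress S6K1 activity, and you should expect less acetylation in unstressed PC3 cells. Deprivation is worth trying as a way to raise acetylation, but that expectation comes from fibroblasts, and step 4 checks it in your cultures. Build the migration figure around the deprived cells, and give the inhibitor its own panel.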